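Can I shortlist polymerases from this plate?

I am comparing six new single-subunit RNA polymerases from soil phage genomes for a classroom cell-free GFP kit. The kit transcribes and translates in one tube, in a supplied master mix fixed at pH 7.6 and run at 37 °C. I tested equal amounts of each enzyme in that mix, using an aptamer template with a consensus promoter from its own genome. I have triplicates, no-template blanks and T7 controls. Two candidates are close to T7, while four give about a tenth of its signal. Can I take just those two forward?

Yes, take those two forward.

A screen at one pH can mislead when you are free to choose the eventual reaction conditions. Some newly mined phage polymerases peak narrowly around pH 6.5, so ordinary T7 buffer can hide severalfold higher output. Nobody knows how widespread that is, but it justifies including 6.5 when choosing an enzyme for standalone RNA synthesis.

Your enzyme has to work in a mix fixed at pH 7.6, and you measured it in that very mix. Activity at another pH would make no extra GFP in the kit, so your plate already makes the relevant comparison. Analyze it in the usual way.

1. Confirm that the readings fall within the detector's linear range and that all wells had the same incubation time and template concentration.

2. Subtract the matching no-template blank from each reading, and average the triplicates.

3. Divide each candidate's corrected mean by T7's corrected mean in the same mix. Rank those ratios and show the replicate spread. A tenfold gap is ample for shortlisting if replicates agree, although the two leaders may be tied.

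4. Have both leaders and T7 transcribe the actual GFP template under kit conditions. A strong signal from a short aptamer does not guarantee that an enzyme finishes a longer message.

5. Purify the RNA, quantify it and run a denaturing gel. Include a no-template sample so you can account for the ribosomal and transfer RNA already in the mix. Calculate usable yield as total transcript yield multiplied by the full-length fraction.

6. Run the complete kit for the length of a class session, and choose the enzyme that gives strong, reproducible GFP fluorescence.

You can set the other four aside without a pH titration. Record them as low producers in this master mix at pH 7.6, since that is what you measured.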